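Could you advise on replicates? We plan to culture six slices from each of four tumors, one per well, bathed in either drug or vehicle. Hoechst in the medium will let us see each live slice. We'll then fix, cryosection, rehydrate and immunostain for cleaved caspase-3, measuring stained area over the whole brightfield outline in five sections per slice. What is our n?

A dye applied in life and carried through processing makes me ask whether it could end up marking the wrong cells. A marmoset's sperm can glow without carrying the fluorescent transgene, possibly with protein from a littermate's immune cells. Hoechst, too, can turn up where it wasn't, spreading to all nuclei when cryosections are wetted and making untreated regions look treated.

To mislead you, though, its position would have to enter your analysis. Your treatment is defined by the well, your denominator by brightfield and your response by an antibody. The dye may well move without changing any of them.

So rehydrate, stain and image as planned. Average the five sections within each slice, then the slices within each treatment for each tumor. Compare drug with vehicle as paired values, with n equal to four.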